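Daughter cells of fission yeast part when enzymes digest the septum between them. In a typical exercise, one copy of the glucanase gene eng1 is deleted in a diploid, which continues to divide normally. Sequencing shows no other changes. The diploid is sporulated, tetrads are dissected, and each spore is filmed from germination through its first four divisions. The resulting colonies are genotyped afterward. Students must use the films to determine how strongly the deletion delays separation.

Before interpreting a wall-hydrolase mutant, consider how long it grew without the enzyme before anyone measured it. A bacterial amidase mutant can lose much of its defect over a handful of passages while its genome reveals no suppressor. Strains maintained by restreaking therefore call for a comparison between fresh isolates and their descendants.

In this exercise, the deletion was carried alongside a working copy until sporulation, and the films begin before the haploid's first division. No period of mutant propagation precedes the observations, so the standard comparison of sister spores is appropriate.

For each division, measure the interval from septum appearance to separation. Record pairs still joined when filming ends as having taken at least that long, since discarding them would make the delay look shorter. Count the cells in each connected group as well. Compare deletion and wild-type spores within each tetrad at the same division number, then summarize across tetrads. Report the difference as the effect of the deletion on separation during the first four divisions after germination.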